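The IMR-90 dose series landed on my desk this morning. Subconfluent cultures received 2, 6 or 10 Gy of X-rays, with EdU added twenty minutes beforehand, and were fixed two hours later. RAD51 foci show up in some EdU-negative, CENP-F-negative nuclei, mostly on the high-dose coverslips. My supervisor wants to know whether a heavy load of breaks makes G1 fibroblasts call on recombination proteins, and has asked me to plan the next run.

Were those nuclei in G1 when the beam was on? Any G2 or mitotic cell that went on to divide would give me two damaged, unlabeled daughters. A higher dose would leave more damage in them, so a dose trend settles nothing, and even 10 Gy does not guarantee arrest.

The essential addition is a mitotic block. I'll run every dose and the sham with vehicle or 50 ng/mL nocodazole, present from an hour before exposure right up to fixation. Blocked shams should collect mitoses with no anaphases or telophases. With EdU left in, I'll discard labeled, mitotic and 4N cells, count about 200 G1 nuclei per condition in each of three runs, and subtract each arm's own sham.

Should the induced foci vanish while S/G2 cells keep theirs, they were probably inherited. Whatever survives the block supports recruitment in G1, and RPA staining will help me judge resection. Carry-over has been little tested across cell lines, so I won't presume either answer.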